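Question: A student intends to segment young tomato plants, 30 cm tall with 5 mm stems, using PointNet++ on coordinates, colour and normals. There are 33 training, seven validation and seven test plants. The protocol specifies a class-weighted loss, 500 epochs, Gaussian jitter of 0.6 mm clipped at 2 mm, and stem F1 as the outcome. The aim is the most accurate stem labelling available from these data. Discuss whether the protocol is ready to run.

Model answer: The excess of leaf points over stem points is a natural concern, but the weighted loss and stem-specific score already address it. The weaker feature is that a small, repeatedly presented dataset is perturbed only within physically believable limits. Believable copies can be so similar that a model probably memorises their arrangement at the expense of more transferable evidence.

Here σ is 0.002 of plant height, and no coordinate moves by even half a stem's width. Position probably remains an easy substitute for colour and normals, so the result is likely to understate what these 33 plants can support.

The protocol needs a jitter search first. In this kind of tomato dataset, noise on the sensor's scale may make no difference, while 4-11% of height can add about 15 points of stem F1, even though the organs become unrecognisable. Support for that range is limited, so it should be verified. The student should scale to unit height, compute normals before jittering, remove the clip, and test σ = 0, 0.02, 0.04, 0.08 and 0.12. Noise is redrawn at each load, for training coordinates only. The search continues upwards while seed-averaged validation stem F1 rises, and a value within the plateau is then confirmed on the seven test plants.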